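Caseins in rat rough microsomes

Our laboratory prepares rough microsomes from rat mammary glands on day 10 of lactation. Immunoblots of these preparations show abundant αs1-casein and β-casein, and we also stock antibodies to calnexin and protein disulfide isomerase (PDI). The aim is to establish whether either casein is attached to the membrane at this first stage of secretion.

Extract with saponin in a neutral buffer that dissociates casein micelles. The customary pH 11.2 carbonate treatment overstates attachment because it leaves luminal protein that can float with membranes, even when supplemented with saponin, DTT and 1 M KCl.

1. Keep samples at 4°C with protease inhibitors to limit degradation.
2. Incubate 100 µg of protein for 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. This step matters most, as it both opens vesicles and disperses their contents. Measure the Tween carefully, since 1% strips some bound αs1-casein.
3. Centrifuge for one hour at 110,000 g, save the supernatant, wash in 10 mM HEPES pH 7.4 and respin to remove freed protein.
4. Float from 60% sucrose under 40% and 10% layers (35,000 g, 15 hours) to separate membranes from dense aggregates.
5. Blot everything beside an unpermeabilised control, because the buffer's superiority is only qualitatively established. Require floating calnexin and essentially complete PDI release. Expect some floating αs1-casein and no detectable β-casein in the gradient.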